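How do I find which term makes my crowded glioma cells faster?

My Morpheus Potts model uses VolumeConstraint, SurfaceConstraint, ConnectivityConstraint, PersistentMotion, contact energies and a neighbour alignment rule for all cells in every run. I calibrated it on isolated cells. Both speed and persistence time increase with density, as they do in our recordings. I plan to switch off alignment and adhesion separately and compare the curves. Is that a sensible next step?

Yes, go ahead. A density-driven speed-up is suspect when propelled Potts cells are free to fragment and move through each other. Your runs already include ConnectivityConstraint, which closes that route, so you can read the trend as a consequence of your modelled interactions.

Run the complete model, a version without alignment, one without preferential cell adhesion, and one without either. Keep the remaining plugins and the densities the same, and use several seeds for each. For adhesion, choose contact energies that make touching another cell neutral relative to touching medium.

Drop the initial transient and use one sampling interval throughout, such as 50 Monte Carlo steps. Plot speed and persistence time against density for each version, alongside its isolated-cell values, so that you can distinguish a general loss of motility from a lost response to crowding. If removing a term flattens the curves, that term is needed for the effect in your model.

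You can then report a sufficient mechanism. Whether the real glioma cells also rely on secreted factors is a question for the bench.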